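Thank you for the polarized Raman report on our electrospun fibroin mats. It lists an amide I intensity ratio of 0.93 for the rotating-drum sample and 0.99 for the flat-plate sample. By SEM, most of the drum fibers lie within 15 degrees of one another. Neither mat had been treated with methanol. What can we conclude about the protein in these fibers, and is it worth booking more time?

The measurements show little net amide I orientation in either mat, but they don't establish that the protein is randomly oriented. The flat-plate value of 0.99 is expected for randomly laid fibers, whatever is inside them. The drum value of 0.93 could reflect slight alignment, but only if the difference exceeds the variation between spots.

Weak orientation is plausible, since a drum can line up fibers without stretching their chains much. However, untreated fibroin is usually largely disordered, and its broad amide I band mixes conformations whose polarization responses can cancel. Scattering within a mat also scrambles polarization, pushing the ratio toward one. The ratios alone say nothing about β-sheet content, which would show as a narrow band near 1665 cm⁻¹.

I wouldn't book a repeat on the same mats. First collect a very thin aligned layer across an open frame and try polarized transmission FTIR. Amide I absorption that is stronger across the fibers would indicate extended chains lying along them.

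One further Raman session is worthwhile if that shows dichroism, or if you plan to use treated mats. Bring thin aligned bundles, both untreated and held at fixed length in 90% methanol for about 15 minutes, then dried, and allow five to ten spots each. Treatment gives a sharper orientation marker, although crystallization can itself change the alignment.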